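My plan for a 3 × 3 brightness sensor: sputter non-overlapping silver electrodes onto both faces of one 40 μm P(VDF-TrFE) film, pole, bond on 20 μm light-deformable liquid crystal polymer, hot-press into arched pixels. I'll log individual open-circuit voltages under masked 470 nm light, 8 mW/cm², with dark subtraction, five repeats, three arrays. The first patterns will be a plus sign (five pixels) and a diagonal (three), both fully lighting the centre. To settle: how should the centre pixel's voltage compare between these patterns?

The centre pixel should give about the same voltage under both patterns. It receives the same 8 mW/cm² over the same area, so its polymer layer strains its arch by the same amount. Its open-circuit voltage is the charge generated there divided by its capacitance, and with a separate electrode pair for each pixel, neither depends directly on how many others are lit.

The shared film makes me wonder about crosstalk, since the plus lights four edge neighbours while the diagonal lights only two corner ones. To matter, a sizeable share of their charge, heat or strain would have to reach the centre. P(VDF-TrFE) is an excellent insulator, so charge will not spread sideways during a reading. Assuming millimetre-scale pixels and gaps, the capacitance between neighbours is also tiny beside that through 40 μm of film. The light can warm a pixel by only a few degrees, and heat spreads roughly a third of a millimetre through the polymer in a second. Some strain can pass through the sheet, but a laminate only 60 μm thick is floppy, and each preformed arch takes up its deformation mainly by flexing locally. That should leave a small disturbance beside the centre's own fully driven response.

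After dark subtraction, I expect a plus-to-diagonal ratio close to 1 for the centre of each array. The two patterns will be distinguished by which of the surrounding pixels respond.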